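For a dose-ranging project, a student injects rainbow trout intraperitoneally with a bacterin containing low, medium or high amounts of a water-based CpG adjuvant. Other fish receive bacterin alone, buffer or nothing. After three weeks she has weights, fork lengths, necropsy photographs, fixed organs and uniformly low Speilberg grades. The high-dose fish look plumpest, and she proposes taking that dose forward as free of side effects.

**1. What would a quick verdict of "no side effects" get wrong?**

It would treat scarce adhesions as proof of safety. Pigmentation counts only at Speilberg grades 5–6, yet in trout it arises without adhesions, often from bacterin alone. She should regrade the photographs for pigmentation and adhesions independently (0 none, 1 single, 2 moderate, 3 extensive), concentrating on fat under the injection site. She should then compare groups using Kruskal–Wallis and Dunn's tests and state affected/examined counts.

**2. Does plumpness show good health?**

It may reflect abdominal fluid, which all these scores overlook and which inflates K = 100 × weight (g) / fork length (cm)³. She should seek distension in pictures of unopened fish and record fluid directly at a later sampling. Whatever she cannot check must be reported as unassessed.

**3. What can the fixed organs add?**

They can reveal inflammation and necrosis with hematoxylin and eosin, and red-stained fibrin with martius scarlet blue. Intravascular fibrin suggests thrombosis, but a vaccine cause is not established, so she must compare its location and frequency with her controls.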